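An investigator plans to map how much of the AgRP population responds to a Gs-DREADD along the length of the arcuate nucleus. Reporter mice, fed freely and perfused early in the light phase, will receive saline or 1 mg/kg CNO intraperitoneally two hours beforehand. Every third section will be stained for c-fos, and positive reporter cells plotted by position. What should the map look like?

Hunger could activate these neurons and obscure the map, but fed mice early in the light phase should have a low baseline.

The weak point is that a cell counts as responsive only if it completes a further process. Any responder that stops earlier is scored as silent, so the extent of activity is understated. T cells, for example, can recognise normal tissue and release granules while making hardly any of the cytokine used to screen them, probably because that takes a stronger stimulus. Here the further process is making c-fos, and responsive regions could be written off.

Expect a map much like the saline one. Gs activation in AgRP neurons phosphorylates CREB without detectable c-fos induction, the reverse of the Gq pattern. The reason is unknown, and the evidence covers only this dose and interval. Build the map from phosphorylated CREB instead, plotting the percentage of reporter cells positive at each level. Check the stain in mice fasted for 20 hours, and choose animal numbers from its variation between mice in a pilot.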